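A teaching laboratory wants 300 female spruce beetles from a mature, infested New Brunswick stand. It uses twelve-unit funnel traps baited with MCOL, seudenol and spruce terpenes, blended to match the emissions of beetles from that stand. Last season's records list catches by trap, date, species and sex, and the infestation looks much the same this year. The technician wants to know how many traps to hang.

A trap's catch arises from the number of beetles flying nearby, the fraction drawn to the bait, and the fraction retained. The second factor can be needlessly small when a commercial regional lure differs from the local pheromone, as the frontalin-based Atlantic lure does for eastern spruce beetles. That situation calls for building blends from local emissions and testing omission of the classic component.

Here the bait already matches this stand's beetles and contains no frontalin. There is no mismatch to correct, so keep it and scale up from the records in the ordinary way.

If each trap yields an average of m females per season, n well-spaced traps yield n × m on average. Setting this equal to the target gives n = 300 / m.

1. Use only confirmed spruce beetles from the records, since eastern larch beetles also enter these traps.
2. Sum females for each trap with a complete season. Treating lost collections as zeros would understate the yield.
3. Average those totals to obtain m. Use females directly, because males usually outnumber them about three to one.
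4. Calculate the standard error as s / √k, where s is the standard deviation of the totals and k is the number of traps. For a cautious budget, replace m with its lower confidence limit.
5. Divide 300 by that value and round up. If it were 25, for example, the answer would be twelve traps. Add a few spares, because one season's records cannot capture variation between years.
6. Hang the traps at least 15 m apart, with the same dispensers and over the same flight period, so that m still applies.
7. Identify and sex specimens as they arrive, note predators, and compare the running total with last year's pace. Add traps if it lags.

The technician can place the order from this calculation without a new lure comparison.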